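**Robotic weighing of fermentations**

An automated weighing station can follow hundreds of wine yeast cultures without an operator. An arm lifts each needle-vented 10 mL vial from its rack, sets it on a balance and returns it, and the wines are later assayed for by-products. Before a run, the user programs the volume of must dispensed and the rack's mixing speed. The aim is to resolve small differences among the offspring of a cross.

Dispense 5 mL and switch mixing off. Although agitation promises uniformity, it widens the scatter among replicates, probably by admitting oxygen. It also alters the wine. Acetic acid tends to fall in an agitated 5 mL fill, whereas an agitated 3 mL fill accumulates far more acetic acid and acetaldehyde than wine contains. Both can reproduce the average CO2 curve of a larger shaken fermenter, so that agreement cannot validate the chemistry. Because experience differs among laboratories, confirm the choice by comparing scatter and both compounds across settings, using about four strains in six replicates.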